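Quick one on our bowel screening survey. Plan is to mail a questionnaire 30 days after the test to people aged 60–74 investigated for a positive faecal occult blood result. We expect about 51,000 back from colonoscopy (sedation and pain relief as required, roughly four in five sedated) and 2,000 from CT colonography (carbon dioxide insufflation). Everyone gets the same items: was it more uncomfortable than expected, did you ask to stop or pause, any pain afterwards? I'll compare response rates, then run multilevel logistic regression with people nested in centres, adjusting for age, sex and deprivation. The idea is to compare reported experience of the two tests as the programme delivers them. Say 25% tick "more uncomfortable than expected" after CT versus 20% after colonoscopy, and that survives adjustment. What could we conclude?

Colonoscopy sedation typically combines an opioid, which dulls pain, with midazolam, which also blunts memory. People having CT are awake while the carbon dioxide distends the bowel, so they feel and remember the cramping. With four in five colonoscopy patients sedated, that could account for your whole gap. It would matter if you were asking which procedure is inherently more uncomfortable, but you are comparing the tests as delivered. Sedation is part of that delivery, and what people remember at 30 days is your outcome, so I wouldn't adjust it away.

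You could conclude that, among respondents in the programme, unexpected discomfort is modestly more common after CT colonography than after colonoscopy, allowing for age, sex, deprivation and centre. The difference is about five people per hundred, with a rough margin of two either way before clustering, and an odds ratio near 1.3. Keep the wording "more uncomfortable than expected" and give the sedation rate when describing the services. In practice, it would support preparing CT patients better for bloating and cramps.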